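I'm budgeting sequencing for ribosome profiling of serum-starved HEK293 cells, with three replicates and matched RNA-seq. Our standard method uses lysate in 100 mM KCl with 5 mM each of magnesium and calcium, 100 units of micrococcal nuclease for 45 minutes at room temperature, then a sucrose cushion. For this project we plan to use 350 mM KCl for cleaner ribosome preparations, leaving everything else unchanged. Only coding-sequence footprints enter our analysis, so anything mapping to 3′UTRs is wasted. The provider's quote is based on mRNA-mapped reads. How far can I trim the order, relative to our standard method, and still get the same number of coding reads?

The quote counts mRNA-mapped reads, so removing ribosomal RNA contamination saves me nothing. The order can shrink only if the coding fraction of those reads rises. If that fraction were 85 percent now, even perfect cleanup would save just 15 percent.

What would 350 mM KCl remove? Starved cells accumulate vacant 80S ribosomes, which high salt tends to split, but these carry no mRNA and do not affect the ratio. Elongating ribosomes are stabilized by peptidyl-tRNA and should mostly survive, so wholesale loss of coding footprints seems unlikely. Salt could also strip some proteins and post-termination ribosomes from 3′UTRs, which would help.

However, the salt is also present during digestion. Micrococcal nuclease generally works less well at high ionic strength, and the dose, calcium and time are staying fixed. I would therefore expect less complete cutting. A 3′UTR that was previously severed and left above the cushion could now remain attached to a ribosome, or in a large complex, and pellet. Any nicked pieces of footprint length would be released on extraction and enter the library. Meanwhile, incompletely trimmed coding footprints and unresolved disomes would run above the usual gel slice and be discarded. Both effects lower the coding share, so a cleaner ribosome preparation could actually yield proportionally more 3′UTR reads, though findings on this vary from lab to lab. I am fairly confident that digestion will weaken, but less sure how far that will outweigh the washing benefit.

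I would not trim the order at all, and I see a real risk that it needs to grow. Before committing, I would split one starved lysate between the two salt conditions and sequence both shallowly. The required order is the standard order multiplied by the coding fraction at 100 mM, divided by that at 350 mM. The matched RNA-seq depth stays unchanged.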